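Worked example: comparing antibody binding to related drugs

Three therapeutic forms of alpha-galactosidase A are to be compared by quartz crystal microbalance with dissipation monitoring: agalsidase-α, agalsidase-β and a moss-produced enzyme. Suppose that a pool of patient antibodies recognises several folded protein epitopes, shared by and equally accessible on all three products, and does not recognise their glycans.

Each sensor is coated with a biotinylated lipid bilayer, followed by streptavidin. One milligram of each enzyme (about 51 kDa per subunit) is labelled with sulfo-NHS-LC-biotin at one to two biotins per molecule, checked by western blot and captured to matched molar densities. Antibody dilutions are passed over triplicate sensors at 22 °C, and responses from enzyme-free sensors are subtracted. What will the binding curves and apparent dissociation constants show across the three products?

The antibodies see the same epitopes, equally exposed and present in equal numbers, so the three products should give nearly the same binding curves. As antibody concentration rises, the resonance frequency will fall and dissipation will generally increase, with the background-subtracted response approaching a similar plateau on each surface. The different glycans, including those of the moss product, are not recognised and should contribute little.

Could attaching biotin damage the enzymes enough to spoil this comparison? Because the epitopes depend on folding, widespread unfolding would reduce binding, and damage concentrated in one product would create a false difference. However, the reagent modifies surface amines under mild aqueous conditions, and one or two small labels on a 51 kDa subunit rarely disturb its fold. The labels are also spread among many lysines, so any one epitope will be obstructed on only a fraction of molecules, while the pool recognises several. All three products have essentially the same protein sequence and receive the same labelling, so any small loss should be shared. Catalytic activity itself is not required for antibody binding.

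The original prediction stands. The curves should overlap within the scatter of the triplicate sensors, and the apparent dissociation constants should be indistinguishable. Those constants describe the average avidity of a polyclonal, bivalent antibody pool on this surface, and their agreement means that the pool recognises all three drugs equally well.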